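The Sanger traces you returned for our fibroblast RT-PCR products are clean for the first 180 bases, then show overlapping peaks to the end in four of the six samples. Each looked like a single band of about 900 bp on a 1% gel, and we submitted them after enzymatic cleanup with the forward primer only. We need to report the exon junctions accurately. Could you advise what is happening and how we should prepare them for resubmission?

Most likely, those four samples contain two splice products that diverge after base 180, with sizes too similar to separate on a 1% gel. A heterozygous indel would look the same, so check whether the overlap starts at an exon boundary. If it follows a homopolymer, suspect polymerase slippage.

- Run the products slowly on a 2% gel, purify any separate bands, and submit each with forward and reverse primers in separate reactions, typically at 10 to 20 ng/µl.
- If they remain one band, clone the product and sequence 8 to 12 colonies per sample, or use long-read amplicon sequencing.
- Sequence genomic DNA across that position to check for an indel or splice variant.

Please report junctions beyond base 180 only once they are confirmed in unmixed reads.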